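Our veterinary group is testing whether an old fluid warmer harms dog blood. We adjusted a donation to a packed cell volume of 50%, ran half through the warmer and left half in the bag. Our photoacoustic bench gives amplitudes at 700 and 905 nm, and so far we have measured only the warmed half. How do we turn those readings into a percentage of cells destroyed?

Measure the unwarmed half in exactly the same geometry, because your answer lies in the ratio between the halves. You might expect identical readings, since burst cells leave their hemoglobin in the liquid. Yet near-infrared signal from concentrated blood declines roughly in step with the intact cell count. Taken alone, your warmed sample could simply look like blood from a more anemic dog.

After normalizing for fluence and gain, insert the hemoglobin extinction coefficients into P = εHb·a + εHbO2·b and solve across your two wavelengths. Divide the warmed half's a + b by the unwarmed half's to get R. The percentage destroyed is approximately 100 × (1 − R), and the surviving packed cell volume is 50% × R.

The basis for this rule is slim, so establish it for dogs yourself. Combine untouched blood with its own clarified, complete lysate at 0, 10, 20 and 30%, confirm by assay that total hemoglobin matches, and correct your estimate against those standards. Run replicates too. Damage of a few percent may be invisible, so an unchanged signal does not prove the warmer safe.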